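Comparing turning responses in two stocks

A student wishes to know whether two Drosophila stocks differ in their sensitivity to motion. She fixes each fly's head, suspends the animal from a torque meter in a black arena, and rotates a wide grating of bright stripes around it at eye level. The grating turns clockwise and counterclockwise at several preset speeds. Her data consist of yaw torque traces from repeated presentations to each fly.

The eye-level display is suitable. Raising patterns 10–20° matters when flies must remember heat-paired patterns on black, because lower placement can nearly abolish that memory. This student is measuring the optomotor reflex to a wide grating, which requires no learning and shows no clear dependence on elevation.

She should therefore analyze the traces as usual. For each fly and speed, subtract mean torque during counterclockwise motion from mean torque during clockwise motion, and halve the result to obtain a response free of constant turning bias. Plot response against speed, and compare stocks with flies as the replicates.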